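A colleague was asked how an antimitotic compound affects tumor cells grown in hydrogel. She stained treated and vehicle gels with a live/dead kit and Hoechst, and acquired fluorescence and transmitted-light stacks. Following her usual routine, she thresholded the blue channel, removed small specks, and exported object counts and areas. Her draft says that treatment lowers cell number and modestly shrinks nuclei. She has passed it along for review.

The draft may overstate cell loss while understating nuclear damage. Any cell without Hoechst signal has vanished from her table, and the dead-cell dye need not reveal it. Large fragments may have been counted as extra cells, while the speck filter discarded small ones. These errors cannot be assumed to cancel.

She should overlay her objects on calcein and look through the full depth for bodies lacking nuclei. If nearly every body has one nucleus in every condition, her routine is adequate.

Otherwise, she should rebuild the table with one row per calcein body, using neither nuclear seeds nor a roundness filter. She should add dead cells, flag bodies found only in transmitted light, and list inseparable colonies separately. DNA pieces can then be assigned to bodies, with the speck cutoff chosen after viewing treated cells.

The revision should give total cells and the fractions with fragmented and undetectable nuclei for each gel, checked against blinded manual counts. Nuclear areas belong beside those fractions. Any claim that DNA is gone needs confirmation with another stain after fixation.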